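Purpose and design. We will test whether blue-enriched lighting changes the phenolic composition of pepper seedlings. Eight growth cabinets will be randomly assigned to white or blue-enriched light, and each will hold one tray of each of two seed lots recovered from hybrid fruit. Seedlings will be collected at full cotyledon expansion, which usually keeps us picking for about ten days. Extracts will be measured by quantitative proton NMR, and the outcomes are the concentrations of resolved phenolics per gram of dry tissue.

Every tray will yield an early sample and a late sample, and cohort will be an experimental factor. A shared appearance does not guarantee shared chemistry. The gap between fast and slow seedlings may exceed the lighting effect, and a single extract would average away their different responses.

1. We will first germinate about 200 seeds per lot to define two collection windows, checking whether lighting shifts them. Sowing will be sufficient for the smaller cohort to supply about 0.1 g of dry tissue per tray, or more if NMR requires it.
2. Each day, we will collect only seedlings with fully expanded cotyledons into the current window's container. Overgrown seedlings will be counted and excluded.
3. Each tray's cohorts will be counted, weighed, frozen and freeze-dried separately. We will sample the same organs throughout and record shoot and root lengths and dry mass.
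4. For each compound and class, we will fit light, cohort, lot and their interactions, with random effects for cabinet and for tray within cabinet. Total phenolics alone will not suffice, because opposing changes can cancel.
5. The primary results will be lighting contrasts within each cohort and lot, accompanied by cohort shares.
6. Whole-tray concentration will be calculated as C = (1 − w)E + wL, where E and L are the early and late concentrations and w is the late fraction of dry mass. We will recalculate C with the white-light w. The difference shows how much of the apparent effect comes from a changed mixture of seedlings.

Cohort combines germination speed, time under the lamps and possibly genotype, and this design cannot distinguish them. The supporting evidence is narrow and concerns another crop and treatment. Later runs will use one sample per tray only if our cohorts show similar composition and responses.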